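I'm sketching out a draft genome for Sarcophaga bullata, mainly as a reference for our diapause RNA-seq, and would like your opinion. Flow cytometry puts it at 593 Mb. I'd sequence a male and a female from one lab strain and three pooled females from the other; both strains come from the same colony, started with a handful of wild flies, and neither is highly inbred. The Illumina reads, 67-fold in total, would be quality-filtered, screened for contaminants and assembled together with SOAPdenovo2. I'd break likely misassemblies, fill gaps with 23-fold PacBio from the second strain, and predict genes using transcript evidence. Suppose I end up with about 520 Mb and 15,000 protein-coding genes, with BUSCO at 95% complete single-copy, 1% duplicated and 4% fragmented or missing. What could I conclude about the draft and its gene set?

Let's put the sizes side by side first. We have 520 Mb out of 593 Mb, or about 88%, leaving roughly 73 Mb unaccounted for. That could worry us if the missing sequence were rich in genes. But short-read assemblies preferentially lose or collapse satellites and other repeats, and 96% complete BUSCOs suggests that the shortfall lies mostly outside ordinary coding sequence.

Next we consider mixing five flies from two strains that aren't highly inbred. Divergent alleles can assemble separately, padding both the length and the gene count. For that to change our reading, a sizeable share of loci would have to appear twice. If a tenth did, we would expect something like a tenth of BUSCOs to be duplicated, and we see 1%. Scaled roughly to 15,000 genes, that is about 150 extra copies. The shared, small founding population also limits the diversity we are combining, including when we fill gaps from the second strain.

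Finally, BUSCO samples conserved genes, which are easier to assemble and predict than fast-evolving genes or tandem families. Some of our models will be split, merged or missing, but nothing here suggests errors large enough to undermine the reference, and 15,000 is a plausible total for a fly. If the score came from the assembly, we should also run it on the predicted proteins to confirm that annotation captured those genes.

We can conclude that this is a good draft with a largely complete, minimally redundant gene space, suitable for the diapause RNA-seq. We would report about 15,000 predicted protein-coding genes and about 88% of the estimated genome size, without claiming chromosome-scale accuracy or exact gene-family sizes. Including diapause samples in the transcript evidence will help capture the genes we care about most.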